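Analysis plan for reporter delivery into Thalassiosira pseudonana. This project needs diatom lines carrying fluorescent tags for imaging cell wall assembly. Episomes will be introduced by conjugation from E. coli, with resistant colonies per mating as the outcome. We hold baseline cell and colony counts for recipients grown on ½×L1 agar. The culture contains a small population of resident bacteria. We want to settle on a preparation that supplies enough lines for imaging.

We will grow recipients for four days on ½×L1 agar with and without 5% LB, inspect for bacterial overgrowth, and mate equal diatom numbers in independent replicates. We will report two ratios of LB to plain medium: cells harvested per plate, and exconjugants per cell mated. In Phaeodactylum tricornutum, both are about two even with a few bacteria present, so defaulting to mineral agar could sacrifice colonies. That evidence is narrow and may not extend to Thalassiosira. We will therefore adopt LB only if our own ratios consistently favour it.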